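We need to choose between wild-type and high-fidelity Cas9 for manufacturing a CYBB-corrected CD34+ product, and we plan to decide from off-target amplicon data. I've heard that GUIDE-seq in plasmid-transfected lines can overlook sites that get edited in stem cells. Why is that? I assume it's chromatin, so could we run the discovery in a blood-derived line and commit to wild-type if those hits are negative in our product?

The effect is real: cell-line hits can all stay at background in ribonucleoprotein-treated CD34+ cells while sites nominated only by software carry indels. The reason is unsettled. Cell type or delivery might matter, but so might limited sensitivity, since GUIDE-seq can also miss editing in the line itself. Changing lines is therefore no assured fix, whereas adding predictions helps either way.

Deep-sequence both sets in replicate CD34+ edits against donor-matched mocks. If nothing reproducibly exceeds background, keep wild-type. Otherwise choose high-fidelity Cas9, resequence everything and confirm on-target correction.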